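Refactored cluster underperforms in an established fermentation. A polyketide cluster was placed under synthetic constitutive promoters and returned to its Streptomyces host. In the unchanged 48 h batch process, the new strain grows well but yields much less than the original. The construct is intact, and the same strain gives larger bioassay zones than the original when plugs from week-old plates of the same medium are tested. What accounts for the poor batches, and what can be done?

My best bet is that the 48 h harvest no longer matches when the strain produces. Native regulation typically gives a strong burst of expression as growth slows, and the process was tuned to that. With nominally constitutive promoters, even strong ones, production may start later and continue for days longer, losing at two days but winning by seven. This can happen with ermEp1 derivatives, though other promoters may differ. The plugs suggest that the pathway works, but they differ from the batches in both age and growth conditions, so they can't establish the cause.

To separate the two, grow both strains in triplicate in liquid and on plates, and sample every 12 h for two days to catch the onset, then daily through day seven. Measure product by HPLC, extracting mycelium as well as broth, and follow biomass, pH and residual sugar in the liquid. Save mycelium for RT-qPCR of each operon. If the new strain overtakes the original late in liquid, extend the run until its titer plateaus, feeding carbon if it runs out.

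If it leads on plates even early but never catches up in liquid, submerged growth is the problem. Low transcripts throughout would mean the promoters are weak under those conditions, so swap in ones validated in your fermentation. Good transcripts would point to precursor supply or pellet oxygen limitation. Try lower phosphate, a slow carbon or oil feed, and better dispersion. Accumulating intermediates would instead suggest unbalanced operons, and the lagging step needs more expression.

Run a plug extract early on, too, because larger zones could reflect a different active compound rather than more of yours.

If 48 h is fixed, try a larger inoculum and earlier-acting or transition-phase promoters. A stronger promoter won't necessarily start sooner, so check timing with a reporter in your medium first. The fallback is the native cluster with its activator overexpressed, if it has one, keeping the original strain in production meanwhile.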